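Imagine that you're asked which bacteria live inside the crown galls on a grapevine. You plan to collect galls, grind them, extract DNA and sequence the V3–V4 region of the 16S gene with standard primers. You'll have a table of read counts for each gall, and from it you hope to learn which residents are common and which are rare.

That table would mostly describe the vine. Chloroplasts and mitochondria descend from bacteria, and your primers amplify their genes too. Delete those reads and very little remains.

So we intervene at the PCR. Choose a reverse primer ending on a base that bacteria share and chloroplast lacks. In grapevine galls, chloroplast reads all but vanish, probably because the mismatched end extends poorly. Mitochondrial reads stay.

Now, what does a proofreading polymerase do to a mismatched end? It can trim it off. So use plain Taq, or put one phosphorothioate bond between the primer's last two bases. We borrow those precautions from other templates, and their benefit for chloroplast isn't established. Curiously, the grapevine success comes from a proofreading mix with an apparently unprotected primer, which remains unexplained.

Laboratories also get different results, so test yours. Check coverage in SILVA, especially if Cyanobacteria matter to you. Then sequence three extracts and a blank with each pair under identical conditions. If chloroplast nearly disappears, switch primers and size the run from the lowest bacterial fraction.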